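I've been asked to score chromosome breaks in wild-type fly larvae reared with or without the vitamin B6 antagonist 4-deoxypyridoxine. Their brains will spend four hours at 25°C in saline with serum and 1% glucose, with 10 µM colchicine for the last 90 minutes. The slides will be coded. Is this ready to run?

Scorer bias is the obvious worry, but the coding handles that. I'm less sure about expecting one preparative drug to work equally in groups whose metabolism I have deliberately made different. A treatment can change how cells respond to the processing, so matched doses needn't have matched effects.

Here the antagonist might weaken the arrest, leaving me short of metaphases in the group that matters. In pyridoxal kinase mutants, which lack enough active B6, about 40% of mitotic cells keep their spindles under this glucose and colchicine regime. For an antagonist, that is only grounds for suspicion.

So I'll first stain brains from both groups for tubulin and look for anaphases. If spindles survive, I'll try 1.7 mM tyrosine in both groups from the start, since it roughly halves resistance in the mutant without detectably changing breakage. I'll check spindles and breaks with and without it before adopting it. Pyridoxal phosphate also improves the mutant's arrest, but it suppresses breakage, so I'll keep it for rescue controls.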